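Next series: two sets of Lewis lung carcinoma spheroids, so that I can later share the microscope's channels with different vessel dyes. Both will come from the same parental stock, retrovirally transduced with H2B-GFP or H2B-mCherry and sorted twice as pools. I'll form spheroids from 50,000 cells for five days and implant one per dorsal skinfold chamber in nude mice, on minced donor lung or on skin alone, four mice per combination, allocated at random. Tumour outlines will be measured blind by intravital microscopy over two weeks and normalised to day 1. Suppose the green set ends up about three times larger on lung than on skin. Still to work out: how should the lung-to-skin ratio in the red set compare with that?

Let's write the quantity on the board: fold growth on lung divided by fold growth on skin, within one colour. Anything a label does equally at both sites largely cancels, so we are looking for something that acts differently on lung and also differs between green and red.

We can start with the constructs and their handling. Retroviral insertion can disturb genes, sorting stresses cells, and a tagged histone can slow division if heavily expressed. However, both sets carry the same histone and go through the same sorting and five-day aggregation. Pools average over many insertion sites, and nude hosts largely remove T-cell responses to either protein. To change our answer, one pool would have to lose much of its responsiveness to lung, which is unlikely without a severe bottleneck. A modest general difference in growth rate would shift the ratio only a little.

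Now we add the light and the tissue it crosses. Haemoglobin absorbs more strongly at GFP wavelengths, and minced lung can give green autofluorescence, whereas mCherry is often dimmer but shows better through blood. That could matter if we were summing intensity. We are tracing outlines of densely packed, bright nuclei, so it mostly shifts the edge slightly. To create a threefold area difference by itself, it would have to distort the relative diameter by about 70%, beyond any bias already present on day 1. That is implausible for a visible tumour under a window. The chamber, coverslip and mincing are common to both colours, and the vessel dyes come later.

We should therefore expect the red set to be about three times larger on lung than on skin as well. With four mice per combination, something like twofold to fourfold would be unsurprising as a rough range, and a gap of that size would not by itself indicate an effect of the label.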